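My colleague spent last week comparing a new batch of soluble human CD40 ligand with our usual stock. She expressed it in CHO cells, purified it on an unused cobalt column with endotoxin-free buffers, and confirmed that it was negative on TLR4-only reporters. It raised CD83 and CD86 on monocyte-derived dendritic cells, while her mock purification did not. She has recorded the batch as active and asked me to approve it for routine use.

Her conclusion is sound. The question in reviewing such a record is whether something from the production host could have matured the cells. Had she used ClearColi or another lipid IVA strain, the TLR4 result would have offered little reassurance, since other bacterial stimulants can accompany protein through a cobalt column. I would then have requested polymyxin B cleanup and a titration on monocytic reporters with abundant CD14.

Her host, however, was CHO, a mammalian line that makes neither lipid IVA nor bacterial lipoproteins. She also used a fresh column and clean buffers, and her mock purification covers stimulants picked up during handling. Maturation is the expected effect of CD40 ligand, and nothing in her record calls for another explanation or an extra purification step.

I will approve the batch. She should choose its working dose from a dilution series against the old stock, freeze single-use aliquots, and record the concentration and preparation date. Later experiments need only our customary unstimulated and positive controls.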